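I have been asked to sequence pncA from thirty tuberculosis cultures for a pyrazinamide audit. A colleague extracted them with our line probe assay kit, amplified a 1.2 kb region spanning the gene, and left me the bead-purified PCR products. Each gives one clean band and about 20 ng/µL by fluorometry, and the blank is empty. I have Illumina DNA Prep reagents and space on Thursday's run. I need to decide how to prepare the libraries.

My first thought is to ask what will actually meet the transposase. Lysis chemistry matters when the genomic extract itself goes into tagmentation. In that case, I would precipitate and bead-clean a GenoLyse extract and pilot it, since it can work despite alkaline denaturation. I would avoid Xpert buffer, which can yield plenty of measurable DNA and no usable library.

Here, though, my input is purified PCR product. The polymerase has made fresh double-stranded DNA, and the beads have removed the reaction components. Whatever the original lysis did to the template strands has no bearing on whether these copies can be tagmented. There is no reason to re-extract or to run an extraction comparison.

I will take 5 µL of each product, about 100 ng, and follow Illumina DNA Prep normally. I will check library concentrations and sizes, then pool for Thursday. Afterwards I will confirm coverage across the whole gene, allowing for the usual drop at amplicon ends, and call variants with our existing pipeline.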